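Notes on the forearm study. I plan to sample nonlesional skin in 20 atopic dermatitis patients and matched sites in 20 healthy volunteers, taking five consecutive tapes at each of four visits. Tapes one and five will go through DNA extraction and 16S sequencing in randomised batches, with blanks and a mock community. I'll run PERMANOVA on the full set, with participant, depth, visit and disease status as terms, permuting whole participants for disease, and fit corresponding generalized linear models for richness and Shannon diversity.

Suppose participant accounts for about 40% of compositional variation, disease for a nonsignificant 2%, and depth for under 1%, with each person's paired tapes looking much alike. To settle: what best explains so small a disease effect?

Pooling depths could conceal a disease effect confined to one layer. That would require patients' first and fifth tapes to differ substantially, which would appear as a depth effect or as dissimilar pairs. Depth explains under 1% and the pairs look alike, so there is little room for such masking. A disease-by-depth term would confirm this cheaply.

Reagent background could also flatten differences in these low-biomass samples, but it would have to dominate the reads. That fits poorly with a strong participant signature across randomised batches, and the blanks test it directly.

The relevant comparison is therefore variation between people. Disease is tested on 40 individuals, however many tapes are sequenced, and an arbitrary split would capture roughly one thirty-ninth of their variation, or about 1% of the total. The observed 2% is only modestly above that.

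The best explanation is that nonlesional forearm skin differs little, on average, between patients and healthy volunteers, relative to each person's distinctive and persistent community. Marked staphylococcal dominance is mainly a feature of active lesions, which were not sampled. A modest shift, or one confined to a few patients, remains possible, but analysing either depth alone should give much the same result.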